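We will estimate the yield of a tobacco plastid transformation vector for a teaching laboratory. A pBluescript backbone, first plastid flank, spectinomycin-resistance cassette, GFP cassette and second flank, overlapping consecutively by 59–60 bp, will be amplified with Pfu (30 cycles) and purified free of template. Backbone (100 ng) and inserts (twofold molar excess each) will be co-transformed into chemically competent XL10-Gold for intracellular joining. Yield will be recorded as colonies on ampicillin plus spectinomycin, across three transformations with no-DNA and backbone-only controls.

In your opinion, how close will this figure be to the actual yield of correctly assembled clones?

Let's put the amounts up first. For a 3 kb backbone, 100 ng is roughly 50 fmol, so we have about 100 fmol of each insert. DNA is plentiful, and the limiting event is one cell taking up and joining all five pieces. That keeps colony numbers low, but we are asking what fraction is correct.

Could wrong joins compete? Template is gone, and an empty backbone fails on spectinomycin. A survivor needs both backbone and resistance cassette, which share no designed overlap. The route through both flanks and GFP has 59–60 bp of homology at every junction, whereas skipping a piece needs end joining or chance microhomology, both much less efficient in E. coli. Repeated promoters or terminators could offer a shortcut, but nothing given suggests them.

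Pfu errors are separate. Roughly one error per million bases per doubling, over 8 kb and 20 doublings, leaves around 10–20% of plasmids with a point change, usually harmless and not a misassembly.

We should therefore expect the double-resistant count to be close to the yield of correctly assembled clones, with at most a modest overestimate. Digesting a handful will confirm this, and any clone kept for plant work should be sequenced.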